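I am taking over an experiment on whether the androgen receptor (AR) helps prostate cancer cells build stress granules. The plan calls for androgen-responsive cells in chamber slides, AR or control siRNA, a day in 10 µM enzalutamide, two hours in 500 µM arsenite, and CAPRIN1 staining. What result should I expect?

Everything hangs on one late look after a large dose. When a response has reached its plateau, slow and fast starters are indistinguishable. I remember that a poorly colonising Borrelia mutant can match its parent in immunodeficient mice unless the inoculum is reduced, probably because both approach a maximum burden. My granule counts will match too, probably because overwhelming stress bypasses AR, and I would miss its contribution.

I need a gentler, earlier test. Enzalutamide makes these cells assemble granules at about 20 µM arsenite, a dose ineffective by itself. I will verify that in my controls and compare siRNAs under the combination. Knockdown merely slows assembly, visibly at 30–60 minutes, but not by 75 or above 100 µM, so I will fix at 30, 60 and 75 minutes.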